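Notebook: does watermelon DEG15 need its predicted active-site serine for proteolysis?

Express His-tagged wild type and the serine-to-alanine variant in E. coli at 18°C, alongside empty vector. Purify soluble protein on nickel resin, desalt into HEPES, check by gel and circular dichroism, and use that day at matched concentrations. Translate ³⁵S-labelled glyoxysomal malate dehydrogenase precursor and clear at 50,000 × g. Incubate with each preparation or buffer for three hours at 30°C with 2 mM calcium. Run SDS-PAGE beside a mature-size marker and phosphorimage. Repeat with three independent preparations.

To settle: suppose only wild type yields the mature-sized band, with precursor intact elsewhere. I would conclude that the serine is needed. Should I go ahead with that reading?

Phosphorimaging detects only labelled translation products, so a mature-sized band cannot be DEG15 itself or an unlabelled bacterial protein. Internal initiation or premature termination could generate a shorter labelled product, but that would also appear with buffer. The same control covers proteases in the translation mixture.

A co-purifying E. coli protease is the next candidate. If DEG15 were inactive and a contaminant did the cutting, cleavage would be expected with empty vector or with the variant, which should carry nearly the same contaminants. A discrete product of the expected size, confined to wild type across three preparations, makes that explanation unlikely. Intact precursor in the other lanes also argues against substrate loss or degradation concealing a product.

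The variant could instead be inactive because it is damaged. Soluble protein, matched concentrations, same-day use and comparable gels and circular dichroism spectra would weigh strongly against this. Circular dichroism cannot exclude subtle changes in structure or calcium-dependent assembly, but replacing serine with alanine removes only a hydroxyl group, and both proteins receive the same calcium. Wild-type cleavage shows that the conditions support activity. Gel mobility does not identify the exact bond cut, and a three-hour endpoint could miss trace activity, but the conclusion requires neither an exact cleavage site nor a rate of absolute zero.

Go ahead with the reading as planned. The stated result would give high confidence that the serine is needed for detectable processing of this precursor under these conditions, consistent with its predicted role as the catalytic nucleophile. The remaining risk of a misleading result is small.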